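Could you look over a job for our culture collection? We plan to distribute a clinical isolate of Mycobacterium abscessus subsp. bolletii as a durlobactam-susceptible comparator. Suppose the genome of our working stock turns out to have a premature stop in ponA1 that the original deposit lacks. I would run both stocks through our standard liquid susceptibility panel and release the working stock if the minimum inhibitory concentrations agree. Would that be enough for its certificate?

Test both stocks on agar before releasing anything. In the type strain, losing PonA1 raises the durlobactam MIC more than sixteenfold on 7H10 agar at five days, while 7H9 broth at three days shows a doubling at most. Your bolletii stock could do the same, so matching liquid results would not clear it.

Make a 48-well 7H10 plate with drug-free wells and twofold durlobactam steps from about 1 to 128 mg/L or higher. Set the working stock, the original deposit and the type strain to OD600 0.05, and apply 15 µL spots. Incubate for five days, with 37 °C a reasonable setting, then note the lowest concentration at which nothing visibly grows. The type strain should come out near 8 mg/L, but judge your stock against its own deposit.

Repeat the comparison, taking a consistent increase of at least fourfold as a practical sign of resistance. Put the medium and reading time on the certificate. If that increase appears, withhold the working stock and prepare a new one from the deposit.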